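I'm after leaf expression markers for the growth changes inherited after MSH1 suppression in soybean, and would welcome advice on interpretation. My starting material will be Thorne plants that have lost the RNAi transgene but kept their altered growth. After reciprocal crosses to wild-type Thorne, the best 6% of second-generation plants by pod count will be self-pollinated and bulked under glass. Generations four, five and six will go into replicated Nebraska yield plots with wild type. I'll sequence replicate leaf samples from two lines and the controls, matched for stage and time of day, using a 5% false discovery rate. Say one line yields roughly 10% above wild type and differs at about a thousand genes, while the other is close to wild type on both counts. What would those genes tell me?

MSH1 suppression disturbs plastid signalling and can leave heritable changes in DNA methylation and expression after the transgene has segregated away. Crossing back to Thorne lets those states assort in an essentially uniform genetic background, so sister lines can inherit quite different amounts of the effect.

Could selecting on pod count have favoured a stray seed of another variety? It would have to enter a hand-crossed, glasshouse-bulked pedigree of a crop that almost always selfs, and then pass for Thorne in flower, pubescence and hilum colour and maturity. That is unlikely, and your reads would expose it through thousands of sequence variants.

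I would therefore read the thousand genes as the leaf signature of the inherited state in your better line, and as reasonable candidate markers. The second line helps, because it shares the breeding history but lacks both the yield gain and most of the expression changes. The list will mix causes with consequences of altered growth, which is fine for markers. Prioritise large, consistent differences from both wild type and the second line, then see which predict yield in further lines and generations.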